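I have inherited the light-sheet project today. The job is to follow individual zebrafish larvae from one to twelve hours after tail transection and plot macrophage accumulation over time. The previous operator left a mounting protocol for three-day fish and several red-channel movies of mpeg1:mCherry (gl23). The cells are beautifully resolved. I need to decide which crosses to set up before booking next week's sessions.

First, I must cross gl23 to mpx:GFP (i114) and record both colors. Some neutrophils carry that red label, so their influx around six hours would distort my macrophage curve even with perfect optics.

At every timepoint, I will check slices and assign cells filled with both colors to the neutrophil total. Only red-only cells, allowing for green inclusions, go on the macrophage curve. I have little evidence about how the overlap changes with time, so I will calculate double-positives over all labeled cells at each point instead of subtracting a constant.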